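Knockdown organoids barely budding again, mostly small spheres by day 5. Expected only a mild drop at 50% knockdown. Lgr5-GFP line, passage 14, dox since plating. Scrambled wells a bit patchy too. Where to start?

I'd start with the culture conditions, since patchy scrambled wells suggest a shared stress that the knockdown is amplifying. Weak R-spondin is my first bet, followed by dox toxicity, then poor Matrigel or a tired culture.

Plate both lines with and without dox, in current medium versus fresh medium with a proven R-spondin batch and new Noggin and EGF. If fresh medium rescues budding, replace your stocks. If scrambled suffers only on dox, titrate down, trying 0.1 to 1 µg/ml. If everything struggles, change Matrigel lot, test for mycoplasma and thaw an earlier passage.

If only the induced knockdown fails, the phenotype may be real. Start dox 48 hours after plating to separate establishment from budding, compare Lgr5-GFP with uninduced wells, and confirm with a second hairpin. If it stays unexpectedly severe, compare the same knockdown in matched reporter-free organoids. The usual Lgr5-GFP knock-in disables one Lgr5 copy, which is normally tolerated but might worsen a partial knockdown.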